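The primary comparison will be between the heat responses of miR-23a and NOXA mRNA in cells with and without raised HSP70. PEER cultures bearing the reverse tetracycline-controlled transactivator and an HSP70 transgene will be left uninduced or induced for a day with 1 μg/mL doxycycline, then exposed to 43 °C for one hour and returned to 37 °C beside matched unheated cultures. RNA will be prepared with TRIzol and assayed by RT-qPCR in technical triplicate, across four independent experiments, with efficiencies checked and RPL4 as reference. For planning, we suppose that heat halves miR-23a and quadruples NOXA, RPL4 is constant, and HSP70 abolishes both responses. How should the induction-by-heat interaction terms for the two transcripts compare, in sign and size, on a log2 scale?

The direct reading is that each interaction equals the log2 heat response in induced cultures minus that in uninduced cultures. For miR-23a, halving gives −1 without induction and abolition gives 0 with it, so the interaction is +1. For NOXA, quadrupling gives +2 without induction and abolition gives 0, so the interaction is −2.

This reading could be upset if the reference moved with heat differently in the two induction states, since that would add the same offset to both interactions. One hour at 43 °C disturbs many transcripts, but RPL4 is taken as constant here and amplification efficiencies are checked, so no such offset is expected. A shift in baseline expression caused by doxycycline or HSP70 would also leave the terms unchanged, because each heated culture is compared with an unheated culture in the same induction state.

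We will average the technical triplicates and fit induction, heat and their interaction to efficiency-corrected log2 expression, treating the four experiments as blocks. Each interaction will be reported with its confidence interval. Fitting ΔCt directly would reverse both signs, since a higher Ct means less RNA.

The direct reading therefore holds. **The interactions should be opposite in sign, +1 for miR-23a and −2 for NOXA, with the NOXA term twice as large in magnitude.** Both represent complete suppression by HSP70, and their sizes differ because NOXA has the larger heat response to abolish.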